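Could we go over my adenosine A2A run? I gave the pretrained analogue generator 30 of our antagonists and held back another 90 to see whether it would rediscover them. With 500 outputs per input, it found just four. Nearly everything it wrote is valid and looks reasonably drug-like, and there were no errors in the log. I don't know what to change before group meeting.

My best bet is that many of the 90 are out of reach of your inputs. These generators usually make small changes, so they rarely cross between series. Calculate each held-out compound's highest Morgan fingerprint Tanimoto similarity to the inputs. If many fall below about 0.5, split again within each series and report recovery by similarity band.

Next, count unique outputs and look at fifty beside their parents. Heavy repetition means sampling is too narrow, so try beam search or a temperature around 1.2. If they're varied but lose your core, check whether the model was trained on randomised, aligned SMILES pairs. Such models seem to copy the string's start and edit later atoms, so try writing a few inputs core first, forcing that prefix if supported, and see whether recovery rises. Skip this for models trained only on canonical SMILES.

If core loss persists or you see substituents you'd never choose, the model probably doesn't know your chemistry. Use a high-similarity checkpoint if available, or fine-tune on pairs of your inputs and related ChEMBL A2A ligands, excluding all 90.

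Matching could also be hiding hits. Before rerunning anything, strip salts, neutralise, standardise tautomers and compare both sets without stereochemistry.

If recovery stays low, sample a few thousand per input, feed the best outputs back for a second round to reach compounds several edits away, and compare with simple R-group enumeration, which is also your fallback.

For group meeting, show recovery among the reachable compounds, plus a few missed antagonists beside their closest generated neighbours. Exact rediscovery is a harsh test, and near misses would show that the model is exploring the right chemistry.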